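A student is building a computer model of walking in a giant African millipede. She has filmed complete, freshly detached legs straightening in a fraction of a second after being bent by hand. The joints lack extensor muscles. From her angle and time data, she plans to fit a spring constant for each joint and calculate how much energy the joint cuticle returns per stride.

**Question 1. Can these films supply the cuticle's spring constants?**

No. Fitting them assumes that the cuticle caused the movement. Taking off a leg disconnects it from trunk pressure, but a strongly narrowed coxa, the basal segment, may keep hemolymph inside without any clot. Her own bending then pressurizes the fluid, which straightens the leg. The model could fit beautifully while greatly overstating the energy returned by joint springs.

**Question 2. What should she do before fitting anything?**

She needs fresh specimens relaxed with ethyl acetate vapor and kept in buffered saline, since ethanol fixation shortens muscles. After examining the coxal opening, she should film similar bends through five stages.

1. She tests the attached leg with and without extra trunk pressure.
2. She detaches it with the coxa intact and numbers successive bends, since gradual slowing may reveal leakage.
3. She removes the coxa. A sudden loss of speed implicates fluid held in the leg.
4. She frees one joint by cutting through the middle of both adjacent segments, leaving the ends open. A quick return supports a spring.
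5. If it returns, she cuts the ventral membrane while preserving the dorsal hinge. Failure to extend then implicates that membrane.

Stages 3 and 4 matter most because they let the fluid escape.

**Question 3. Suppose extension takes seconds without the coxa, and isolated joints stay bent. What belongs in her model?**

She should represent extension as probably driven mainly by pressure generated inside the leg during flexion, with little joint elasticity. She cannot divide force or energy between mechanisms using the ratio of times. Support for this interpretation is still qualitative, and dissection injures tissue, so an energy budget requires torque measurements across angles at controlled pressures. A walking animal may also use trunk pressure or push its leg tips against the ground.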